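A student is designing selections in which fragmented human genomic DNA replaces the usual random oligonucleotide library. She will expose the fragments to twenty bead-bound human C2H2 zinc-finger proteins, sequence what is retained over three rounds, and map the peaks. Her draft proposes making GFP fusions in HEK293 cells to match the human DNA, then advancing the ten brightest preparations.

**Where should she make the proteins, and why?**

She should use wheat germ extract, expressing N-terminal eGFP fusions from an SP6 vector in 5 µL of coupled reaction per selection per round. Genomic fragments need active protein just as random libraries do. Around half of such arrays yield motifs this way, compared with perhaps a sixth from human lysate and a tenth from bacterial translation.

**Would choosing the brightest preparations, or adding a western blot, make her original design reliable?**

It would not. Productive and unproductive samples overlap in brightness, and both usually show the correct band. She should set aside only those that failed to express, select with the rest, and look for motifs that hold up in another assay or a repeat.

**When are human cells worth using?**

They are worth trying after wheat germ fails, or when a protein probably needs mammalian partners or modifications. Since the size of the gap is uncertain, she can also compare identical constructs side by side, with known binders as controls.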